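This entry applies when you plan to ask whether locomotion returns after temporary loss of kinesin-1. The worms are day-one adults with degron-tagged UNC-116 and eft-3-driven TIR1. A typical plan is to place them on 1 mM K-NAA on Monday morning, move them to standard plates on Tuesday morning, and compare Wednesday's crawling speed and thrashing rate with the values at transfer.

Monday to Tuesday is a 24-hour pulse, after which very little kinesin-1 returns. Wednesday's worms would still be depleted.

1. Shorten the pulse to 10 hours, which lets crawling recover fully, although swimming still ends up impaired. Three hours allows more protein back but may end before a defect appears.

2. Blot UNC-116 and score both behaviours at removal and after 24 and 48 hours without auxin. Swimming looks normal after 10 hours but is strongly impaired a day later, so removal is not its low point.

3. Include age-matched untreated worms of this strain and pulsed TIR1-only worms. If they decline, address ageing, leaky degradation or auxin toxicity first.

4. If only pulsed degron worms worsen, map adult onsets over 1–24 hours of continuous auxin, with starts staggered for assay within about an hour. This gives timing but need not predict recovery.

5. Call a defect reversible if it regains control levels. Suspect lasting damage if it persists once protein returns. If protein stays low, withhold "irreversible" and try a shorter pulse or lower dose.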